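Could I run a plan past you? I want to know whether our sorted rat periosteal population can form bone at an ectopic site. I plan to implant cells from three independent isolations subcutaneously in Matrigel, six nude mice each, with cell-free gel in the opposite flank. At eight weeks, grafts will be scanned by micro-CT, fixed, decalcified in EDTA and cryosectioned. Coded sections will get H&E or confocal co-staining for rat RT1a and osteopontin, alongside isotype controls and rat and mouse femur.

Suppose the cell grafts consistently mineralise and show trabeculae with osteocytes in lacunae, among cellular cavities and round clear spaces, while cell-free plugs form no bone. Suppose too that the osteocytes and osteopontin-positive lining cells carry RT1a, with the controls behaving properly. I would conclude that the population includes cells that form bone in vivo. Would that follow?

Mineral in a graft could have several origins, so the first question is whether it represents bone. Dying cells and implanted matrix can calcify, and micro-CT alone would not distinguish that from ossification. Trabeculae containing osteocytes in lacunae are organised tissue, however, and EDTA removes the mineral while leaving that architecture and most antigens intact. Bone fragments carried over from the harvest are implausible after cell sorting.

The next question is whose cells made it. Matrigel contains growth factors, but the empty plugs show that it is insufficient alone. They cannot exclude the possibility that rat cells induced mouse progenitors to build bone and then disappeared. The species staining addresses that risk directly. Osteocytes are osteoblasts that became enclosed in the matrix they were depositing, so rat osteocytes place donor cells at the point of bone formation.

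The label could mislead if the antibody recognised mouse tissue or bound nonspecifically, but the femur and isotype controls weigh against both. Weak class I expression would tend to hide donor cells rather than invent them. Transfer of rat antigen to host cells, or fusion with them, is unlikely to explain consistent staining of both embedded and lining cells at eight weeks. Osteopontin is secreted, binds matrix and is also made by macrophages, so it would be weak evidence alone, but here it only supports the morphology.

Do the cavities and round clear spaces need identifying first? Fat cells and pockets of leftover Matrigel could both look empty on H&E, and cellular cavities could hold marrow or inflammatory cells. Naming them by appearance would be risky in a claim about fat or marrow. Settling their identity would take perilipin and lipid stains with positive controls, plus marrow characterisation that could require fresh grafts and another eight weeks. No outcome would change the decision, because the stated claim concerns only bone and rests on rat osteocytes within mineralised trabeculae.

The work should go ahead as planned, with those features described simply as cellular cavities and clear spaces of undetermined identity. Given these results across three isolations, it follows that the population includes cells that form bone in vivo.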